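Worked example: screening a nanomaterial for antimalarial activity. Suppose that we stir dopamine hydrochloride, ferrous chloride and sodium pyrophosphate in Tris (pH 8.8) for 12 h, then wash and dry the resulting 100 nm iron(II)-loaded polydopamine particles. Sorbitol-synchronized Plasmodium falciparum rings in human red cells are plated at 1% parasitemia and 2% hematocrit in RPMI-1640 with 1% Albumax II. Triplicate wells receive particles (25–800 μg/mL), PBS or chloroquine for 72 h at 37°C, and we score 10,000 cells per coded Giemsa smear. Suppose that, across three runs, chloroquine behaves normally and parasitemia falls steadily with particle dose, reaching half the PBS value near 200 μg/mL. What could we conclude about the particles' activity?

The first thing I'd consider is whether iron from the particles could rupture red cells and deprive the parasites of hosts. Your readout, though, is the fraction of surviving cells that are infected, so losing infected and uninfected cells alike would leave it unchanged. At 1% starting parasitemia, uninfected cells are also in large excess. To halve parasitemia by limiting reinvasion, lysis would have to be extensive, with red medium, shrunken pellets and poor smears. That is unlikely here: polydopamine is generally well tolerated by red cells, catechols and pyrophosphate bind the iron, and albumin from the Albumax will coat the particles. Preferential destruction of infected cells would itself be an antiparasitic effect.

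I'd also ask whether dark particles could hide parasites on the smear. They would have to conceal half the infected cells at 200 μg/mL. Individual 100 nm particles are too small for that, and although aggregates can resemble hemozoin, parasites are identified by their red chromatin and blue cytoplasm. By 72 h, the synchronized culture should have reinvaded once and be mostly trophozoites, which are hard to miss. Neither effect is likely to explain your curve.

You can conclude that the particles inhibit blood-stage P. falciparum growth in vitro in a dose-dependent way, with a 72 h IC50 near 200 μg/mL. That is weak activity, roughly thousands of times less potent by mass than chloroquine, or more against a sensitive strain. The experiment doesn't establish whether the iron or the polydopamine is responsible, whether parasites are killed or merely slowed, or how selective the effect is, but the growth inhibition stands as a screening result.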